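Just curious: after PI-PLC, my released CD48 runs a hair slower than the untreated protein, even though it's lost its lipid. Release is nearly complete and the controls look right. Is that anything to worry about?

No, that is a familiar result of PI-PLC cleavage, and with nearly complete release and good controls you can carry on.

The enzyme removes only the lipid portion of the anchor, well under 1 kDa, while the glycan and inositol phosphate stay on the protein. That loss is too small to register on a heavily glycosylated protein of around 40 to 45 kDa. The lipid does, however, bind SDS, and the usual explanation is that the intact protein carries extra detergent and runs slightly fast for its size. Removing the lipid takes away that advantage, so released GPI-anchored proteins often run a little slower.

You don't need another experiment, but if you want a tidy figure, two things help:

1. Run treated and untreated samples in adjacent lanes with matched buffer and similar loading, since salt and detergent differences between a supernatant and a lysate can also nudge a band.
2. Treat both with PNGase F if you want to see the shift more clearly, because removing the N-glycans sharpens the broad CD48 band.

In the legend, describe it as a small mobility shift consistent with loss of the GPI lipid. The movement of CD48 into the released fraction, compared with your mock treatment, is the real evidence of cleavage.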